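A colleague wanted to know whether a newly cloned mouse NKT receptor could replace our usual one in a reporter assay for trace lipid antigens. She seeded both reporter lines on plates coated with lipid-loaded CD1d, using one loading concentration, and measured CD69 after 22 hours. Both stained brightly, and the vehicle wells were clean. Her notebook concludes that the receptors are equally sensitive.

Matching values like these can arise when one line reaches its CD69 plateau quickly and the other arrives hours later. A next-day measurement misses that delay, so her data establish only that both receptors respond. One might still need about tenfold more antigen for the same early response.

She should repeat the plate, collect both lines at roughly 4 hours, and compare CD69 intensity and frequency. That interval is unproven for coated CD1d, so she should bracket it with 2, 6 and 20 hours and judge the receptors while the faster response is still developing.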